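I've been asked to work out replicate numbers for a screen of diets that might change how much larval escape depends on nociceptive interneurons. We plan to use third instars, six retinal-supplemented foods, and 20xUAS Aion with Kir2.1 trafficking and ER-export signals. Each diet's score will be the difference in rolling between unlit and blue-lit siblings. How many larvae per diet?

The number depends on the expected difference, and that assumes neurons packed with a foreign channel work normally until it is switched on. But a tool made in bulk and delivered efficiently to the membrane can disturb cells while supposedly idle, perhaps by leaking, perhaps by overloading them.

My unlit siblings are exposed to exactly that. In these interneurons, trafficking-enhanced Aion at 20xUAS impairs behavior before activation. Light could still reduce rolling significantly, so a pilot would look fine, yet its scores would understate the neurons' contribution. More larvae would only make the wrong estimate more precise.

So I'll settle the line first. Strong expression isn't always harmful, and with KCR1 I'd start from the validated 20xUAS stocks, but Aion silences adequately at 5xUAS and should start there. I'll compare unlit, retinal-fed larvae carrying driver and opsin with driver-only and effector-only controls. If they differ, I'll exclude stray light, close the channel with 595 nm light and retest, lowering expression if the deficit stays. Then I'll calculate replicates from a pilot on the line that passes.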